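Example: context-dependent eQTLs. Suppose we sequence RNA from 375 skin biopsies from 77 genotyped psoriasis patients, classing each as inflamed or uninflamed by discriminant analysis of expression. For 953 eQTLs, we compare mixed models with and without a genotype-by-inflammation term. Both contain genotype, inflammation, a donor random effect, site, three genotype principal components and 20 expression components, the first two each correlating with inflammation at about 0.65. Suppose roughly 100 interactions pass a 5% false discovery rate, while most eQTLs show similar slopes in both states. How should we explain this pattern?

If your interpretation proved wrong, I would first look at whether the expression components had absorbed the biology, since two of them track inflammation. However, they enter both models as main effects. They remove shared expression shifts, whereas your test asks whether the allelic slope differs between states. To erase that, they would have to track each variant's genotype-by-inflammation term itself, which is unlikely for local effects scattered across the genome. Their overlap with inflammation mainly makes its main effect harder to estimate, and removing background variation usually helps the interaction test.

I would next ask whether classifying biopsies by expression makes the test circular. A tested variant would need to move biopsies across the class boundary, but one local eQTL should contribute little to a broad inflammatory signature. Occasional misclassification would mostly weaken real differences.

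The thing your covariates cannot resolve is cellular origin. Inflamed skin contains more immune cells and altered keratinocytes, so a constant effect within one cell type can produce different slopes in bulk tissue. That probably contributes to some hits, but it is still context dependence at the tissue level.

I would explain the pattern as largely shared genetic regulation, with about a tenth of the tested eQTLs detectably stronger or weaker in inflamed skin. Roughly five of the 100 calls would be expected to be false, and with 77 donors you will have missed some smaller interactions. Altered transcription factor activity and cell composition are both plausible causes, and you can keep the expression components in the model.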